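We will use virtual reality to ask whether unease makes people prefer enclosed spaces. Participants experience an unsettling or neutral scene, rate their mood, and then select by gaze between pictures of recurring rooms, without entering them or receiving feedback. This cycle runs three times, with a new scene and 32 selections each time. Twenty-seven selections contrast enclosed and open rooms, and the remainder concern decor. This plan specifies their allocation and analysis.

Only the opening cycle measures choices after a first induction. Later scenes may renew unease yet steer selections much less, and an even allocation could double or triple the sample required. We will therefore place all 27 enclosure trials in that cycle and preregister its group difference as the primary outcome. Decor trials, apart from necessary fillers, will come afterward and may understate mood effects. As support for the size of this decline is limited, we will pilot enclosure trials in all cycles and judge persistence from each cycle's choices.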